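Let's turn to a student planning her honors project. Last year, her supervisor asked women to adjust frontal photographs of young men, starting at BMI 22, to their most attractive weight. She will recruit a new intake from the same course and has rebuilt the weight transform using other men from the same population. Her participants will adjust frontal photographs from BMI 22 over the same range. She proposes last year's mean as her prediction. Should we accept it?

Yes, we should. You would have reason to worry if she were carrying an optimum between stimulus formats, since men's faces shown in 3D from the front and half-profile tend to be set about one and a half BMI units heavier than frontal photographs. But her participants will see frontal photographs, just as last year's did. She has changed only the raters and the men behind the transform, and those changes usually matter little. So she can use last year's mean unadjusted, allow for sampling error, and test her settings against 22 as usual.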